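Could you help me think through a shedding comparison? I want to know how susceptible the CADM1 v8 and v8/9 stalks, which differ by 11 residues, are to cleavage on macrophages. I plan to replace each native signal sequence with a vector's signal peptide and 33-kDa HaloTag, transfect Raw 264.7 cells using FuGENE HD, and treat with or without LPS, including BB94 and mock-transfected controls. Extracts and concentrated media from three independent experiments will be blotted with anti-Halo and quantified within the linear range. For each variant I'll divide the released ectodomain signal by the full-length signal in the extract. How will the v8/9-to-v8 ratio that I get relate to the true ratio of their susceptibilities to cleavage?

The medium signal measures accumulated Halo-tagged ectodomain, while the extract signal measures full-length protein both on and inside the cells. Their quotient therefore reflects cleavage rate multiplied by the fraction accessible to the protease. The shared tag and normalisation largely cancel differences in detection and transfection.

A variant retained inside the cell would look resistant. However, these are natural isoforms with the same signal peptide, folded domains, membrane anchor and tail. Mimicking a severalfold cleavage difference would require a severalfold difference in surface fraction, which 11 stalk residues are unlikely to cause. Similar proportions of mature glycosylated protein, or labelling with an impermeant Halo ligand, would confirm this.

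Without cleavage, any tag released by dead cells or vesicles would be full length and insensitive to BB94, so it is distinguishable. Heavy shedding could also deplete the denominator and exaggerate the difference, but this matters only if the full-length band falls substantially with LPS.

The measured v8/9-to-v8 ratio should therefore approximate the true ratio of susceptibilities, with equal susceptibility giving a value near one. It should be calculated from the BB94-sensitive ectodomain band, and reported as a bound if either variant's release is at background.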